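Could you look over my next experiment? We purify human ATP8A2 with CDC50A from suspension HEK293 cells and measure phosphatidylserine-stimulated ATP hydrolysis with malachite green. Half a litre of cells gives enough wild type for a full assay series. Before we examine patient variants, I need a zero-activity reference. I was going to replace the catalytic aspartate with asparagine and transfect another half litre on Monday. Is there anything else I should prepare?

Please make a second construct first, with glutamine replacing the glutamate of the actuator domain's dephosphorylation motif, and plan on that as your reference. In yeast Drs2p–Cdc50p, the aspartate substitution D560N leaves both subunits scarce, whereas the inactive glutamate mutant E342Q gives a normal yield. A poor preparation would also carry less of any associated ATPase, making its silence ambiguous. Your human complex may behave differently, so test it as follows.

1. Transfect small cultures with wild type and each mutant, and blot equal membrane protein for ATP8A2 and CDC50A. If both are already low, adjusting the purification will not recover them.
2. Purify from equal culture volumes and read the eluates against wild-type dilutions. Loading equal ATPase would conceal a shortage.
3. Divide mutant yield per litre by wild-type yield per litre to obtain r. You will need 0.5/r litres.
4. Assay each preparation with and without phosphatidylserine, and subtract.

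Accept a reference that has normal amounts of both subunits, comparable background per eluate volume and no lipid response. Save the aspartate construct for work that requires no phosphoenzyme.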